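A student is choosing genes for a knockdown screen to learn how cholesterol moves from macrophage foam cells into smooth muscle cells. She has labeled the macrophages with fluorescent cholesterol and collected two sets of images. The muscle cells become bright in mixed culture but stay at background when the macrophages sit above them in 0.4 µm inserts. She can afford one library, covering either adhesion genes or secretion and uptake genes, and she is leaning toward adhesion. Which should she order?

She should test unfiltered macrophage-conditioned medium alongside the inserts before ordering either library.

**Question 1. Why do her images not settle the choice?**

An insert prevents touching, but it also sorts released material by size. Exosomes, at roughly 30–150 nm, fit through its pores. Microvesicles approaching 1 µm and released lipid droplets may not. Dark recipients could therefore mean that the carrier never arrived, and she could spend her budget investigating a contact requirement that does not exist.

**Question 2. What should she do at the bench?**

She incubates labeled, washed macrophages in dye-free medium for about 24 hours, then spins that medium at 300 × g for five minutes. She keeps any floating lipid and confirms microscopically that no macrophages remain. Above all, she avoids sterile filtration, harder spins and freezing, which can remove or damage large carriers.

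She gives muscle cells about 500 µL per well in a 24-well plate and runs inserts at a matched donor-to-recipient ratio. Other wells receive the same medium after 0.4 µm filtration. She images at 6 and 24 hours, or longer if signal is still emerging. With background subtracted, 1 − (filtered signal / unfiltered signal) estimates the share lost to filtration.

She also tests the final donor wash for leftover dye, verifies internalization with confocal stacks, and filters albumin-bound probe alone to see whether label sticks to the membrane.

**Question 3. How should the outcome guide her order?**

If both routes work, contact is unnecessary and some carriers are small. If only unfiltered medium works, contact is still unnecessary and large carriers are plausible. Either outcome favors secretion and uptake genes. Adhesion becomes the reasonable choice if both fail while parallel mixed cultures succeed. The size explanation rests on limited, indirect evidence, so she should isolate and image particles before narrowing the screen to a particular release pathway.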